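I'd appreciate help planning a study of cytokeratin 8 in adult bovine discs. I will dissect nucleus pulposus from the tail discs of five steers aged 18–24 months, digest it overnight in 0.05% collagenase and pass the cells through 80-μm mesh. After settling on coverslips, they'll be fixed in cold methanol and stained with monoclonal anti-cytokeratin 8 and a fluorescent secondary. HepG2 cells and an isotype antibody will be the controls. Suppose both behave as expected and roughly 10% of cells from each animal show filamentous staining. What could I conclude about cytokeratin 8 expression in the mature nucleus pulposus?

The first question is what the staining represents. Methanol preserves keratin filaments well, HepG2 cells show that the procedure works, and a clean isotype control argues against nonspecific binding. A filamentous pattern is also what cytokeratin 8 should give, and is hard to attribute to debris or autofluorescence. An overnight digest is unlikely to create a keratin network in cells that had none.

The next question is whether the positive cells could come from the annulus fibrosus, since its inner boundary with the nucleus is gradual and some carryover is plausible. To explain the result, annulus cells would have to make up at least a tenth of every preparation even if all of them stained, and half of it if one in five stained. However, these are mesenchymal cells whose characteristic intermediate filament is vimentin, whereas cytokeratin 8 is characteristic of the notochord, from which the nucleus develops. The nucleus of a bovine tail disc is also large enough to sample centrally. Carryover would therefore most likely add negative cells and slightly lower the percentage.

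Cell recovery could also affect the figure. An 80-μm mesh passes single cells but may retain large clusters or undigested tissue, and some cells may not adhere to the coverslips. If positive cells tend to cluster, they could be undercounted. That would alter the estimated frequency, but only a severe selective loss would turn a true majority into 10%.

The supported conclusion is that the nucleus pulposus of these 18–24-month-old steers consistently contains a minority population expressing filamentous cytokeratin 8, amounting to about 10% of recovered cells. This is compatible with a notochord-like phenotype persisting into young adulthood, although one marker cannot establish the lineage of either the positive or the negative cells. Staining intact disc sections would show where the cells lie and refine their proportion.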